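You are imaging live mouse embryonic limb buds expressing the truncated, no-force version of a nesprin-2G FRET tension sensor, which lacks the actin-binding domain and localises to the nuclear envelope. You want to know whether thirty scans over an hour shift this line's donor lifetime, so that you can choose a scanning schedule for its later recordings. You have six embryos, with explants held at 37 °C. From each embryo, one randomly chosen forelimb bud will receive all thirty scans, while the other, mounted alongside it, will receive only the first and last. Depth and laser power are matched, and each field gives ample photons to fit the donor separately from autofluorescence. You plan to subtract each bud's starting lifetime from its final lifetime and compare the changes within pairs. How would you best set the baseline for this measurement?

An hour on the microscope could change donor lifetime even without repeated scanning. An explant settles into its medium, and shifts in pH or temperature can affect a fluorescent protein. A simple before-and-after measurement would confuse those changes with the effect of light. Here, though, the partner bud comes from the same embryo and spends the same hour alongside it, so its change estimates that drift. Random assignment protects against my favouring the healthier bud.

Could tissue movement or changing tension shift the reading? This construct cannot bind actin, so it should be largely insensitive to cytoskeletal pulling. Acceptor bleaching could lengthen the donor lifetime by reducing energy transfer, but that is one of the very effects I want to detect. Donor bleaching could give autofluorescence a greater share of the signal and distort the apparent lifetime. With ample photons to fit the two separately, and depth and power matched, that concern is small.

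The comparison bud does receive some light, but both buds get the first and last scans, so the difference between their changes isolates the twenty-eight additional ones. That is the quantity I need for choosing a schedule. Scanning confines nearly all the illumination to the chosen field, so the neighbour should receive little stray exposure. Nor would averaging several starting scans help much. A single scan already supports a good fit, and extra ones would add exposure to the bud I want to spare.

My replicates are the six embryos, however many nuclei I measure. Six paired differences give a 95% confidence interval extending about one standard deviation of those differences either side of their mean. I should therefore see a consistent, sizeable shift, although a subtle one could remain unresolved.

I cannot predict whether thirty scans will prove harmless, but I am confident that this comparison tests it fairly. I will use each bud's own first scan as its baseline, compare the changes within pairs, and run the experiment as planned.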